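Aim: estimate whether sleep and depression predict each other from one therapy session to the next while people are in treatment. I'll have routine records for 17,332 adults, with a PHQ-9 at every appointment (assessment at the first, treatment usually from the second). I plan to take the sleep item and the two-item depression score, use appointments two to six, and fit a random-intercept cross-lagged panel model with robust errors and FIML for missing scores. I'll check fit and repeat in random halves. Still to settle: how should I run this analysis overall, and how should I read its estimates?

I first ask whether dropping appointment one loses something I need. Scores can improve after assessment, but my question concerns change during treatment. The first interval often includes a wait and little therapy, so including it would mix different processes. Omitting it would mislead only if I extended my findings to that early period, or if the model mishandled the starting state. Leaving the appointment-two variances and covariance free largely deals with the latter, so two to six is a sensible window.

Next I think about shared improvement, which could masquerade as cross-prediction. Letting the means vary by appointment removes the average recovery curve. Individual differences in recovery could still contribute to small paths, so I'd check a version with random slopes, without expecting to replace the main model.

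People also leave because they improve or struggle. FIML handles this insofar as their recorded scores predict leaving, and having a score at every appointment makes that a reasonable approximation. I'd retain incomplete records and use the assessment scores as auxiliary variables.

I'd therefore run the analysis as planned, with correlated random intercepts, free means, autoregressive and cross-lagged paths, and same-appointment covariances. I'd test whether the lagged paths can be held equal over time, judge fit mainly by CFI, RMSEA and SRMR at this sample size, and treat the random halves as a stability check. I'd report standardised paths with intervals, alongside typical appointment spacing, since the PHQ-9's two-week recall can overlap sessions.

A positive sleep-to-depression path would mean that sleeping worse than one's expected level predicts higher than expected depression next session, allowing for current depression, and the reverse path reads likewise. If both are positive, I can report reciprocal within-person prediction during early treatment. That wouldn't establish causation, and I wouldn't rank the two directions on a small difference between such brief measures.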